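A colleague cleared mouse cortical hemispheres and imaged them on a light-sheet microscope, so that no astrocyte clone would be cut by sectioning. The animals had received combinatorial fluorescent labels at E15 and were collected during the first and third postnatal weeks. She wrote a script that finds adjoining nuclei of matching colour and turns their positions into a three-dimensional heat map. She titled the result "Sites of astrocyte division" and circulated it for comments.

The number of adjoining sisters in a fixed brain depends on how fast pairs come apart as much as on how fast they form. Young astrocyte sisters disperse, whereas later ones move less and some apparently stay together. About a fifth of labelled cells can therefore be paired at P4, P7 and P21 alike. Imaging intact tissue finds pairs more completely but cannot date them, so this map will greatly overstate late division.

The essential revision is to build the division map from EdU or Ki67, using sections from matched animals if staining penetrates poorly. The existing map should be retitled to describe cell arrangement. Five steps will establish how the two relate.

1. Restrict sister assignments to colour combinations below 2% frequency and separations under 600 µm. Check that radius against the extent of the rarest labels.
2. Have the script accept a doublet only when the three-dimensional distance is below the mean nuclear diameter. This is ordinarily about 6 µm, but needs remeasuring because clearing can shrink or swell tissue. Compute 100 × cells in doublets / labelled astrocytes scored per animal, including an age when proliferation is over.
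3. Collect P4 and P7 pups given EdU either 24 or 48 hours earlier, and measure the spacing of positive sisters. It should widen with the longer wait but be markedly smaller at P7, averaging under one territory diameter.
4. Examine Ki67 within doublets. Some should lack it even in the first week, though this alone gives no birth date.
5. Plot both kinds of pair against distance from the pia. Expect doublets at all depths and EdU-positive pairs mostly near the top.

The expected percentage rests on limited evidence and varies with the cutoff, and stalling has been inferred without live tracking. She should try neighbouring cutoffs and repeat the checks before mapping other regions.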